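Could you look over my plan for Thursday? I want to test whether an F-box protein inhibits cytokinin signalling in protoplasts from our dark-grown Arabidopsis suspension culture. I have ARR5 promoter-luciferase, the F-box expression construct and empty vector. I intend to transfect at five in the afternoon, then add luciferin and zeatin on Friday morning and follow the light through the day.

Resting cells overnight with just the reporter is customary, but it leaves little response to inhibit: basal luciferase builds up and masks induction that is already weak. Transfect on Thursday morning instead, and include 1 µg ARR2 plasmid per 3 µg reporter, since the cells' own B-type regulators seem to be limiting. Begin live readings six hours afterwards, add 1 µM trans-zeatin or mock an hour later, and let the reader run ten more hours. Take S as the zeatin area minus the mock area. Your inhibition is 1 − S(ARR2 plus F-box)/S(ARR2).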